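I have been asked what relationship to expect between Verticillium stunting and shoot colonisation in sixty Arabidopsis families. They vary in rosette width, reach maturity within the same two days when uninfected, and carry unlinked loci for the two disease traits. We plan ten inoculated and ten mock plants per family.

Two scores compared across families can move together if both follow some third difference between those families. With this fungus, development time is the candidate. Where it varies widely, slow families tend to be more stunted and less colonised. That is probably why the healthiest-looking ones tend to carry more fungus, at a correlation near 0.3, despite separate loci.

But that path needs fast and slow families, and mine mature together. It can contribute very little here, so the ordinary expectation from unlinked loci stands, and I predict little or no correlation. I will calculate inoculated height over mock height, plate shoot tips at first fruit maturity, and report the plain correlation with its interval.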